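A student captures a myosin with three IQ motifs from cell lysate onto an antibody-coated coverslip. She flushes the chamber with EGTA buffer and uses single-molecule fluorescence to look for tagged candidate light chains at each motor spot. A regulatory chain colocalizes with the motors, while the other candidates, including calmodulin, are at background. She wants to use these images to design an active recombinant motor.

Flushing removes free protein, so only slowly dissociating partners remain to be imaged, however sensitive the microscope.

**Can she assign all three motifs to the regulatory chain?**

No. Adjacent motifs can have different partners and affinities. Calmodulin could fill two sites on the functioning motor in EGTA and still be gone before the first frame.

**Which experiments would expose a missing partner?**

She should capture and flush in 1 mM calcium and 1 mM EGTA side by side, including a myosin without IQ motifs, and pursue hits from either. In any event, she should coexpress both chains and purify with free calmodulin. Most importantly, she should measure gliding in EGTA across about 0–10 µM calmodulin, across a regulatory chain series, and with mixtures. Acceleration suggests that empty sites are being filled.

**Suppose calmodulin accelerates gliding, but adding regulatory chain too weakens the effect. What recipe follows?**

The chains probably compete. She should rely on coexpression for the regulatory chain and saturate her calcium-free assay buffer with calmodulin. Native composition still needs separate evidence.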